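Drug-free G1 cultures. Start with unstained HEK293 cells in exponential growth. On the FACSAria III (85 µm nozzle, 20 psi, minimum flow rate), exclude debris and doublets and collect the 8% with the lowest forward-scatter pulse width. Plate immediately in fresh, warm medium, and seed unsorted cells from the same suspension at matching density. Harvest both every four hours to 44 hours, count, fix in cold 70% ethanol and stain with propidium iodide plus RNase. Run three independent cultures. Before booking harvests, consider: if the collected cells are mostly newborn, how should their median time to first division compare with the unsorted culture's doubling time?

A newborn cell has a whole cycle ahead of it, and in an exponential culture with little death or quiescence, the doubling time approximates that cycle. Unsorted cells span all ages, so their number rises continuously, whereas a newborn cohort should show a plateau followed by a step.

Selection by size was established largely with yeasts and suspension cells. It relies on regular shape, size increasing with age, and prompt resumption of growth. HEK293 cells are irregular when attached, but round up on detachment, making pulse width a reasonable guide to diameter. The smallest newborns may spend somewhat longer in G1, although this is partly offset by collected cells already being a little past birth.

Prompt recovery is the other requirement. Sorting stress could stall the cells and make them seem younger than they are. To change the comparison substantially, the stall would have to occupy a sizeable part of a roughly day-long cycle, perhaps six hours or more. That is unlikely for a robust, unstained line sorted at only 20 psi and replated immediately. Detachment and reattachment may cost a few hours, but the unsorted cells share that lag, and their growth curve will reveal it.

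The median time to first division should therefore be about one unsorted doubling time, possibly a few hours longer. For a doubling time of roughly 20 to 24 hours, counts should stay nearly flat while the cohort passes through S and G2/M, then reach 1.5 times the attached starting number at around one day, as G1 cells reappear. Four-hourly harvests to 44 hours should bracket this comfortably.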